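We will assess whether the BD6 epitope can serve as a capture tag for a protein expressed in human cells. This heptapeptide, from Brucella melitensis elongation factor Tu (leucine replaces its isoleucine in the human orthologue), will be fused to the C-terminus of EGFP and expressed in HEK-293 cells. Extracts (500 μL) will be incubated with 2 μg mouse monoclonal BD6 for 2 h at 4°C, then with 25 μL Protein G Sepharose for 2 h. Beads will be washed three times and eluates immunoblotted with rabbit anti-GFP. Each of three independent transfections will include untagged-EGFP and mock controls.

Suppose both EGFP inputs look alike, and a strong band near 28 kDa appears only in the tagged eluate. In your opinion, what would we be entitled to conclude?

Let's follow what goes onto the beads. BD6 itself elutes, and its light chain runs near 25 kDa, where a cross-reacting secondary could mimic EGFP. But we put the same antibody in the untagged and mock samples, and both are blank. The similar inputs and blank untagged eluate also rule out ordinary EGFP sticking to Sepharose, Protein G or tubes. Seven added residues are unlikely to create strong bead binding by themselves.

Next we have the extract, which contains human mitochondrial elongation factor Tu. With only leucine replacing isoleucine, BD6 might bind that too. Could it give us our band? It runs at roughly 45 to 50 kDa, would not be recognised by anti-GFP, and is present in every extract. It could compete for antibody, but that would weaken capture, and our strong band shows that any competition was not enough to prevent it.

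So we can conclude that the BD6 epitope works as a C-terminal capture tag for EGFP from HEK-293 extracts under these conditions. We have not measured the purity of the eluate, since an anti-GFP blot cannot see captured host proteins, but that does not undermine the demonstration of tag-dependent capture.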